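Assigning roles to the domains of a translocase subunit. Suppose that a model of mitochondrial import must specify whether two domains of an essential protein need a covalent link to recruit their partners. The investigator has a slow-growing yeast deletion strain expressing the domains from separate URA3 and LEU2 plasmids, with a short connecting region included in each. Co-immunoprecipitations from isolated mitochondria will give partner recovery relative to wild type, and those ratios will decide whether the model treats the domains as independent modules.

Such ratios are meaningful only if the mitochondria contain no intact protein. Rich medium seems safe because both domains are essential, but the duplicated region may let recombination restore the gene. Faster-growing revertants can then contribute full-length protein within one night. Partner recovery shifts towards wild type, and the model wrongly declares the link unnecessary.

The decisive precaution is to select for both plasmids from the maintenance plate through to harvest, including the final large culture. Use 0.67% yeast nitrogen base, 2% glucose and supplements lacking uracil and leucine, at 30°C. This probably works by eliminating recombinants that shed a plasmid. Budget Ts × log2(target OD/starting OD) for each stage, where Ts is the doubling time measured in that medium. Collect log-phase cells, increase the volume if yield is short, and treat a full-length control with both markers identically.

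Reversion is poorly quantified, and selection may miss recombinants retaining both markers. Therefore, immunoblot every input beside the control with antibodies recognising both domains. Only preparations without detectable intact protein should inform the model.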